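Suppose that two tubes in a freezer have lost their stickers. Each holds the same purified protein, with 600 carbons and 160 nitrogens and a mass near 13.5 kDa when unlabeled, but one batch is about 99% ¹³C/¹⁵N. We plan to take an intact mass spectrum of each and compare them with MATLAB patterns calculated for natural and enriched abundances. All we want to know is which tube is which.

Each heavy carbon adds 1.0033548 Da and each heavy nitrogen adds 0.9970349 Da. Complete labeling therefore raises the monoisotopic mass by 600 × 1.0033548 + 160 × 0.9970349, or about 762 Da, and the two real envelopes will lie roughly 750 Da apart.

Near full enrichment, edited isotopicdist can misplace protein peaks by over 15 ppm, which matters when fitting separate enrichments at 1 ppm. Here we need only identify the tubes. Even 50 ppm amounts to about 0.7 Da, a thousandth of the gap. Use the MATLAB patterns as planned, and mark the heavier sample as labeled.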